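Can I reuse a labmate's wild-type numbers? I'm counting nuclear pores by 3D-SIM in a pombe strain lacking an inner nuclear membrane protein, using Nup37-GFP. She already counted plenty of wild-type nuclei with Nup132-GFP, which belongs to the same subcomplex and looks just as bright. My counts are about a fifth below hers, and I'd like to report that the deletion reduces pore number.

Spot counts differ reproducibly according to which nucleoporin is tagged, and shared brightness or subcomplex does not make two tags interchangeable. Your missing fifth therefore demonstrates neither pore loss nor a faulty tag.

Make a Nup37-GFP wild type and measure its baseline in independent replicates beside her strain. Include it in every mutant session, matching cell cycle stage and detection settings. Divide each nucleus's spots per surface area by that session's Nup37-GFP control mean, and report those ratios. The offset is unexplained, so you can only learn its size by measuring it.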